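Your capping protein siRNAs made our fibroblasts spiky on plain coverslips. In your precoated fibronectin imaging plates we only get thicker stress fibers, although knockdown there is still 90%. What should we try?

Try uncoated glass-bottom plates, seeding exactly as you did on coverslips. With 90% knockdown, the likeliest problem is the fibronectin. Fibroblasts lacking capping protein adhere strongly to it and can channel the extra actin into stress fibers and focal adhesions, while weakly adhesive surfaces such as bare glass or poly-L-lysine let spikes form.

To check, split one batch of transfected cells, with matched nontargeting controls, among plain coverslips, the precoated plate and an uncoated plate. In that last plate, include wells you have coated with poly-L-lysine (start with 0.01% for 30 minutes, then rinse with water), 1 and 10 µg/ml fibronectin or 10 µg/ml laminin. Seed sparsely, then fix at one hour and at your usual time. If spikes disappear as fibronectin rises, you have your answer, and can use whichever condition best separates knockdown from control. State the surface with your results.

If only the coverslips work, look at crowding and handling. Small wells easily become too confluent to show free edges, and washing shears filopodia. Aim for 30 to 50% confluence, add warm formaldehyde directly to the medium to 4%, and never aspirate wells dry.

If you need to use up the precoated plates, replate into them at peak knockdown and fix after 30 to 60 minutes, before stress fibers mature. Failing that, 5 to 10 µM Y-27632 for 30 minutes may reveal spikes by relaxing contraction, but treat the controls too, because it changes cell shape itself.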